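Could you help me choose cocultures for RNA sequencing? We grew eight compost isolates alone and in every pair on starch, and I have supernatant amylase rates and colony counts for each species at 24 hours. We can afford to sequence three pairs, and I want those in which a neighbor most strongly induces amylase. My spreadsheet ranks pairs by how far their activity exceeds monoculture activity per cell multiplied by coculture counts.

Rebuild the ranking before sequencing. Amylase activity can plateau with density, so an outcompeted isolate may supply nearly as much as it did alone. Your spreadsheet would call that induction.

Grow every isolate alone to final densities spanning its monoculture and paired counts, keeping starch and harvest time fixed. Fit rate against density n as V(n) = un/(K + n), with plateau u and half-saturation density K. Add both partners' curves at their coculture counts, and rank pairs by their excess over that expectation, allowing for uncertainty. Keep the plain sum of monoculture rates alongside as a benchmark.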